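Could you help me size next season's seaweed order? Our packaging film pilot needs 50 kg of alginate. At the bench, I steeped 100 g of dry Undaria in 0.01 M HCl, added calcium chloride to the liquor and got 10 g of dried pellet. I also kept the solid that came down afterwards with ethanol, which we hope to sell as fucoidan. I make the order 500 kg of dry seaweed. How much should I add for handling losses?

Hold the order until you know what that pellet contains. Such weak acid extracts fucoidan while leaving most alginate behind, yet calcium gives a pellet anyway. You could need several times more seaweed, perhaps ten times or more, which would dwarf handling losses. That range is weakly supported, so get your own figure.

1. Wash, dry and reweigh both solids. Your "fucoidan" may contain alginate that calcium missed.
2. Hydrolyse portions in 72% sulfuric acid for an hour at 30 °C, then in 4% for an hour at 121 °C. Run a known alginate to establish recovery.
3. Have mannuronic acid, guluronic acid, fucose and glucose measured by anion-exchange chromatography, and get ash values.
4. Calculate each solid's alginate mass as its dry mass × 0.907 × the sum of its recovery-corrected uronic acid fractions.
5. Divide the alginate mass you would actually collect by your 100 g of seaweed. Divide 50 kg by that ratio, then allow for purification and handling.

If the order becomes impractical, try carbonate extraction of the acid-treated residue.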